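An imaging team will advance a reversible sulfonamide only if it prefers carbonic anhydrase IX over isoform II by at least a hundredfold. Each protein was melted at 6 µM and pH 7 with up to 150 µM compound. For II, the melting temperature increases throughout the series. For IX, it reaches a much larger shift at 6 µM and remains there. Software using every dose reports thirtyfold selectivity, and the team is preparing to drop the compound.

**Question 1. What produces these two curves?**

Free ligand favors folded protein, so at equilibrium Tm rises continuously, as with II. Picomolar binding can instead halt the rise at 1:1, as with IX, possibly because dissociation cannot keep pace with heating.

**Question 2. How should selectivity be recalculated?**

Keep the fit for II. For IX, confirm the active protein concentration and constrain Lt = (Ku − 1)[Kd + Pt/(2Ku)] using only the ligand-free and first saturated points. Lt and Pt are ligand and protein totals, and Ku is the unfolding constant at Tm. Including the plateau can inflate Kd roughly tenfold, enough to reverse this decision. Compare Kd(II)/Kd(IX) at one common temperature.

**Question 3. What must be checked before deciding?**

Evidence for this correction is sparse, so remeasure IX at pH 5, where affinity is lower, using matching unfolding parameters. Obtain intrinsic constants by dividing each IX result by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), with pKs and pKz the sulfonamide and zinc-bound water pKa values. Require agreement within about twofold, and seek calorimetric confirmation near pH 10.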